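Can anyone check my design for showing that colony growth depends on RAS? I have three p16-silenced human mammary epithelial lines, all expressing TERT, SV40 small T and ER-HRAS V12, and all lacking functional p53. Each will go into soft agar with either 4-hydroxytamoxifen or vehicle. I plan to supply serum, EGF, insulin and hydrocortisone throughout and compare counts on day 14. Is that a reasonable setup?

Yes, it is. The known trouble with continuous EGF, insulin and hydrocortisone in this background concerns cells with intact p53. Once the oncogene is induced, they form many colonies anyway, so a p53 knockdown seems to do little. For that comparison you would normally withhold the three supplements for the first three days.

All your lines already lack functional p53, so there is no p53 restraint for the medium to hide. Your variable is oncogene induction, and the vehicle wells will show how much growth the supplemented medium supports without it.

Split one suspension of each line between induced and vehicle wells, plating equal cell numbers in triplicate on the same day. Use 500 nM 4-hydroxytamoxifen in the induced overlay and match the solvent concentration in the others. Renew inducer or vehicle at each feed, keep serum and supplements identical between the groups, and apply one colony size threshold to every well.

Keep your continuous feeding, and read the induced versus uninduced difference within each line as the effect of switching on RAS.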